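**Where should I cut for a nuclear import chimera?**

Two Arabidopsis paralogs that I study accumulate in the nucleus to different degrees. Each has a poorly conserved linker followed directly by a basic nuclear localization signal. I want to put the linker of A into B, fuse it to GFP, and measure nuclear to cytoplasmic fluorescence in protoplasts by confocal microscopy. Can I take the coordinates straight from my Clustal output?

Basic motifs can differ in length between paralogs, so residues in the same alignment column need not do the same job. If A's signal is longer, Clustal may place its first lysine or arginine opposite B's linker. Copy those columns and you extend B's signal, which could change import without the linker being responsible.

Instead, identify the entire signal in each protein independently. Anchor the two at both edges, opening a gap within the shorter. Take A's linker from just after the last structurally equivalent residue of the preceding domain to just before A's signal. Follow it with all of B's signal, even if the fusion grows or shrinks. Check both seams, and make sure the signal retains B's exact sequence and charge.

Where a residue's assignment is uncertain, image constructs with and without it beside unmodified B at similar expression. Ascribe to the linker only the shift they share. That control matters because the supporting evidence comes from one pair of mouse transcription factors. With equally long, clearly bounded signals, your original coordinates are probably fine.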